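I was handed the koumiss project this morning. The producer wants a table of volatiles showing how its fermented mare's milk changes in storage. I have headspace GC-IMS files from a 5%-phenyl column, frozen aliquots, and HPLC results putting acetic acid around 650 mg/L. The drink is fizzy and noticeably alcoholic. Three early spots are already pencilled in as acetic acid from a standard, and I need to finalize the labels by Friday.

A dairy ferment can hold roughly 700 mg/L of acetic acid without giving any IMS peak for it. So the HPLC result tells me the acid is in the bottle, but it cannot vouch for those spots. Koumiss yeasts make ethyl acetate and its bacteria can make diacetyl. On some setups, the ester lands on two acid positions and diacetyl on the third. Other setups resolve them, so I must find out which kind ours is.

I'll run the three compounds individually, plus ethanol, whose long tail could cross this region.

My deciding test will be mare's milk soured with little yeast activity and assayed at 650 mg/L or more. Failing that, I'll spike an aliquot with acid, matching the pH because it governs how much reaches the headspace. If the spots neither appear nor grow, I'll provisionally rename only those matching our aroma standards, note the overlap, and take acetic acid from HPLC.

Should diacetyl overlap the acid, I'll ask whether our drift tube can reach about 120 °C, or borrow a polar column. Either change means rerunning the standards.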